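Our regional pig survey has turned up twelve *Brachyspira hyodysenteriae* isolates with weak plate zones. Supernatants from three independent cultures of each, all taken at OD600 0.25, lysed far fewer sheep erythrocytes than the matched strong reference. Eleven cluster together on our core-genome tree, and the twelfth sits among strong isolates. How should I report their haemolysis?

The twelfth isolate stands out because it lies outside your weak lineage. It may become strongly haemolytic only at higher density, which neither plates nor early replicates exclude. Retest it first, with one cluster member and matched strong and weak controls, at OD600 0.25 and 0.55. That upper value is provisional, so continue if lysis is rising. If it reaches the reference, report it as strong in capacity and density dependent. If it remains clearly lower at both, report it as weak, whatever its ancestry. List the others as unresolved until they are tested likewise.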